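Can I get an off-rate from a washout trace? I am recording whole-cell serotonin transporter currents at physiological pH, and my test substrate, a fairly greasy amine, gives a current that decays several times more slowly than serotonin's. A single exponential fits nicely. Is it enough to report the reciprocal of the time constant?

No, because amine that has diffused into the cell can escape and keep reactivating the transporter. Start over at bath pH 5.5 to limit entry. Rebinding can persist even there, so go directly from five to ten times Km into 100 µM cocaine, also at pH 5.5, within 100 ms. Do likewise for serotonin. The gap may close completely, leaving both off-rates unresolved. Only slowness that remains supports slow release or a slow conformational change. Not every lab finds the same, so run both washouts on your compound and compare them.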